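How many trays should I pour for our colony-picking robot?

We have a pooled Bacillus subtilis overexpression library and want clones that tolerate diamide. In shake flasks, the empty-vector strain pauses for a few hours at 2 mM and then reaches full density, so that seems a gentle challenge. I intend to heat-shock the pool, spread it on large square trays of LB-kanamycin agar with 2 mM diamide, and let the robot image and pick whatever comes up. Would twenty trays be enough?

Your 2 mM comes from a flask, but the robot needs colonies founded by isolated cells. That dose could be about ten times too high and leave all twenty trays blank.

Diamide is used up as it reacts with thiols. A flask population probably clears it together and then resumes growth, while a lone cell on agar keeps receiving more by diffusion. That explanation is unproven, and heat shock and kanamycin may contribute, so find the dose on the trays themselves.

1. Pour pilot trays at 0, 50, 100, 200, 300 and 400 µM. Add diamide to cooled agar and use the trays fresh, because heat and light degrade it.
2. Use the intended heat shock, antibiotic and number of cells per unit area.
3. Image through 40 hours and choose the dose giving discrete colonies without small, poorly tolerant satellites. Expect a narrow window: half the right dose can admit satellites, and double can stop everything. If only the diamide-free tray grows, go lower. Waiting longer invites spontaneous mutants.
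4. Count colony-forming units (CFU) from dilutions on kanamycin alone. Cells screened equals CFU/mL × mL per tray × number of trays, which is an upper bound on distinct clones because some are siblings. Use this and the pilot's yield to decide how many trays to pour.
5. Have the robot pick at 16, 24 and 40 hours onto kanamycin agar without diamide.
6. Retest every pick, since most may be ordinary. Put 10 µL of overnight culture, at matched density, into 200 µL of LB with 2 mM diamide, and record time to OD600 0.5 over 30 hours. Include at least three empty-vector wells per plate.
7. Keep clones more than one standard deviation faster than the control mean, and rank them by clone time divided by control time. Identify the inserts, rebuild the strains and test several doses.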